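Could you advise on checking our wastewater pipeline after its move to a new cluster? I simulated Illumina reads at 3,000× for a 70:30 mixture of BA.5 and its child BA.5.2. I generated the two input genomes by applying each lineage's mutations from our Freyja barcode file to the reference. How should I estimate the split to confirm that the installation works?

Run Freyja as usual. Parent and child estimates become biased when a sample's genomes differ from their lineage barcodes, especially by sharing a neighbor's mutations. That calls for fitting haplotypes from the full tree before summing by lineage. Your genomes were generated from the barcodes themselves, so there is no such mismatch.

Align the reads, run `freyja variants`, and run `freyja demix` with that same barcode file. Expect approximately 70:30, and investigate the simulation, reference and configuration if you miss badly. Passing verifies the installation, though it does not establish accuracy in sewage.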